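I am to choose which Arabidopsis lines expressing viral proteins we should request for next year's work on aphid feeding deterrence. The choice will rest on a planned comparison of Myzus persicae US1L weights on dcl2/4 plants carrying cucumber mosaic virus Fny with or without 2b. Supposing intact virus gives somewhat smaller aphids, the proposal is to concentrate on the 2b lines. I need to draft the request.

I must first find out which treatments reduce feeding the way intact virus does in Col-0. Both viruses stunt aphids on dcl2/4, but only the deletion virus deters them there. Following the smallest aphids could commit our year to a different effect, possibly toxicity.

I'll put mock and both viruses into both genotypes at once and confirm titers. About 15 adults per treatment will give me 12-hour electrical penetration graphs, with phloem ingestion compared against mocks overall and in each half.

I'll also track at least 24 day-old nymphs per treatment for five days, taking the change in ln weight per day. Then they all go to healthy Col-0, where I'll assess recovery against transferred mocks from the matching genotype.

Reduced ingestion and recovery with the deletion virus would mean that deterrence in that host needs no 2b trigger. My draft will therefore cover the other viral proteins too, including truncated forms, because the deletion shortens an overlapping protein, and pairs, because one protein may mask another.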